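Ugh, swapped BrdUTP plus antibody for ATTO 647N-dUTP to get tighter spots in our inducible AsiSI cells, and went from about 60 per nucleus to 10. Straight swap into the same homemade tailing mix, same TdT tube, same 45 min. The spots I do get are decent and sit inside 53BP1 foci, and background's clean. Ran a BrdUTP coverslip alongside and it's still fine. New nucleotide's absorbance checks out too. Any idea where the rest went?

The breaks are almost certainly still there, but many probably got little or no dye. TdT handles BrdUTP much like a natural nucleotide, whereas it seems to add bulky dye-coupled ones much more slowly. So 45 minutes may be too short, and any natural dNTPs in your mix can win the competition and build entirely dark tails. You've also lost the antibody amplification. Your parallel coverslip clears the enzyme and induction, and the absorbance only tells you that the dye is present.

I'd first put the dye nucleotide in excess and give it much longer: 50 µM dye-dUTP with 10 µM total natural dNTPs, for 12 hours at 37 °C in a dark, well-humidified chamber. The optimum for ATTO 647N may differ, so compare 0, 10 and 50 µM dNTPs at 45 minutes and 12 hours, alongside your BrdUTP and no-TdT controls. Look for counts levelling off, with the extra spots still inside 53BP1 foci. Unlabelled spacers can brighten tails by reducing self-quenching, but get the number of labelled ends up first. Also check that your homemade mix contains cobalt, typically 1 to 2.5 mM CoCl₂, because a buffer that's adequate for BrdUTP can be marginal for a harder substrate.

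The other likely contributor is detection. Thresholds set for antibody spots will discard ones with only a few dyes, so measure the raw signal inside apparently empty 53BP1 foci against a no-TdT control. If it's higher, increase the exposure and reset the threshold. And if this is dSTORM, ATTO 647N blinks poorly in standard thiol buffers, so you'd want Alexa Fluor 647, although ATTO 647N is good for STED.

A bad nucleotide lot is less likely, though hydrolysed triphosphate absorbs normally. If no condition helps, tail a spare oligo in a tube and run it on a denaturing gel. A fluorescent product means the nucleotide is usable, while none points to the stock or buffer.

If you can't get back near 60, switch to EdUTP and click on a dye azide. TdT gets a small substrate and you still lose the antibody bulk, though copper will dim any fluorescent proteins. Or keep BrdUTP and use a directly labelled primary, which tightens the spots with the least reoptimisation.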